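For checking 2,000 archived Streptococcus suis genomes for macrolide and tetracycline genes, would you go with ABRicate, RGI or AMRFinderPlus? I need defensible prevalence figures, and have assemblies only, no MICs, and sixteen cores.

I'd use AMRFinderPlus. It has a curated database, searches at the protein level and flags partial genes, internal stops and hits at contig ends, which makes your counting rules easy to defend.

First confirm species, for example with skani, because archives labelled S. suis often include relatives. Reasonable quality limits are at least 95% completeness, under 5% contamination and fewer than about 300 contigs. Remove duplicate isolates too.

Run amrfinder -n on each assembly, using GNU Parallel for sixteen jobs with --threads 1, and --name to label the results. Leave out --organism unless your version lists S. suis, and freeze the software and database versions. It should finish within about a day. Keep the default thresholds for the search, then count genes with at least 90% reference coverage and no internal stop. Report separately how much prevalence rises when you include partial hits at contig ends.

Watch for mosaic genes such as tet(O/W/32/O), which occur in S. suis and get different names from different databases. Group them sensibly, and count each genome once per drug class. When filtering the output, match classes containing MACROLIDE rather than equalling it, or you may lose erm(B) under a combined label.

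ABRicate with the ResFinder database makes a fast cross-check on all 2,000, using 90% identity and coverage. Update its bundled database first, and remember that it doesn't check whether reading frames are intact. Inspect the disagreements by hand. RGI is the better choice if you need CARD's ontology or want to explore divergent candidates, but it adds filtering work here. Its bitscore cutoffs can hide even close variants of some genes, so if you use it, add --include_loose and judge hits by identity and coverage.

Without MICs, describe the result as gene carriage, and note that this screen misses resistance from ribosomal mutations. Give Wilson 95% intervals and break the figures down by country, year, host and disease status. Sampling bias will probably matter more than the tool, so repeat the calculation with one genome per outbreak or close genomic cluster.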